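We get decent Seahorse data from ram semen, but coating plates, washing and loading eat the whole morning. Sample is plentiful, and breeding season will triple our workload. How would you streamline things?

I'd try dropping the coating and running the sperm in suspension, since you have sample to spare.

- Wash once in bulk, or test simply diluting the semen in assay medium, bearing in mind that seminal plasma adds substrates and buffering.
- Try 20, 40 and 80 million/mL, loading 180 µL per well by multichannel from a frequently mixed deep-well block. About 40 suits mouse sperm on an XFp, but ram may differ.
- Mix for two minutes, wait one and measure three. If raw oxygen doesn't rebound every cycle, mix longer or load fewer.
- Keep concentration and timing fixed, and include vehicle wells because injections dilute the cells.

An XFp or 96-well Seahorse samples only about 2 µL, so mix and count each well afterwards and divide its rate by the sperm in that volume. Before the season, compare both methods on five or six ejaculates, including poor ones, because sluggish sperm settle and can read misleadingly high.

If rankings disagree, keep attachment and batch-coat a week's plates at once.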